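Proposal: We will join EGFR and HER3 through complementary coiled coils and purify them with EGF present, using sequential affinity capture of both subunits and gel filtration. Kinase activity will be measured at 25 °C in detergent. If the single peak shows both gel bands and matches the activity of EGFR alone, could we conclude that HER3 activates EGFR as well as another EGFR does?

Review: Purity here is judged by one peak, in a mixture able to assemble in several ways. Species that migrate alike get counted as the intended product. Lipid attachment to the protein LC3B is overestimated in this way, because a soluble intermediate can share the product's gel band.

Your peak could conceal EGF-driven EGFR homodimers while still showing both bands. They would pull the rate towards your reference, manufacturing the very equivalence you propose to interpret.

For HER3 this is a suspicion, but EGFR/HER2 purified this way can be roughly half homodimer, for reasons unknown. Before concluding anything, determine the EGFR:HER3 molar ratio across the peak by quantitative mass spectrometry. If only these dimers are present, 1 indicates pure heterodimer and 3 an equal mixture. Also seek a mutation that removes only the homodimer. Replacing EGFR's dimerization arm achieves this with HER2, sparing its binding and phosphorylation, but you must establish that selectivity afresh with HER3.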